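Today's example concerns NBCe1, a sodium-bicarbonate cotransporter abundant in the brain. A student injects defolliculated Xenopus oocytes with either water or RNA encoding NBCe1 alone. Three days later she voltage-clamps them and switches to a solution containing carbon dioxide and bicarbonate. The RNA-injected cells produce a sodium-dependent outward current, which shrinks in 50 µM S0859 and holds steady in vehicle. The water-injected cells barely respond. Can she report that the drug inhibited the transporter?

Yes, she can. Whenever you see this compound, ask whether the signal passes through GABA-A receptors. At 50 µM, S0859 can shut down their responses within minutes while leaving glutamatergic currents working. The evidence for that is narrow and comes from cultured neurons, but had she been counting network bursts, she would need to test receptor responses directly and seek genetic confirmation.

Now look at what she injected. These oocytes received only the transporter's RNA, and oocytes have no appreciable GABA-A current unless you supply the subunits. There is no receptor response here for the drug to remove.

So she proceeds in the ordinary way. She measures the bicarbonate-evoked current at the same holding potential before and during treatment, and subtracts the corresponding background from water-injected cells. The fraction inhibited is 1 − I_drug/I_baseline. She compares that with the vehicle cells to allow for rundown, and repeats it across batches of oocytes. The current needs NBCe1 expression, sodium and bicarbonate, so she can reasonably describe its decline as inhibition of NBCe1.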